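A drug can change a test's answer by interfering with the test. Biologists recognise senescent cells, which have stopped dividing, by staining for an enzyme in their lysosomes. The inhibitor bafilomycin can nearly erase that stain, probably by disrupting the enzyme, while the cells otherwise still look senescent. Any assay that borrows part of a cell to make its signal is open to such interference.

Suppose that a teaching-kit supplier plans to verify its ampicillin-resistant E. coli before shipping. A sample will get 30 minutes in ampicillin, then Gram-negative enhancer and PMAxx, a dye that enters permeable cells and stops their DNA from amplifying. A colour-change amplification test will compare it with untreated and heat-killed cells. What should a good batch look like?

This assay borrows the bacterial envelope, much as the stain borrows an enzyme, and ampicillin acts on that envelope. Survivors that admit dye will read as dead, so a good batch might be rejected.

Indeed, although the evidence is slim, resistant E. coli given ampicillin and then dye with enhancer can look just like heat-killed cells. Mild wall stress may be responsible. Both controls will pass, having had no antibiotic.

The supplier should expose known resistant and susceptible strains to 16 µg/mL ampicillin, try 25 µM dye with and without enhancer, and keep the version in which only the susceptible strain goes negative. That will probably be dye alone. A tetracycline-resistant product needs its own comparison, since with that drug it takes the enhancer to tell the strains apart.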